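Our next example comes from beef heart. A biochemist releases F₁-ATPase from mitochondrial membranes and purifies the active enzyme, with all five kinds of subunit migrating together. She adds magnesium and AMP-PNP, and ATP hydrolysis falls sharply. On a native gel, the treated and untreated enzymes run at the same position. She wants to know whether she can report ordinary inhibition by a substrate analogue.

She can, and it is worth seeing why. You would hesitate if she had mixed loose subunits and relied on AMP-PNP to bring them together. In that setting the analogue may yield a particle with only two αβ pairs, although ADP or ATPγS yields three. Not every laboratory finds the same thing, so anyone rebuilding an enzyme should compare those ligands for themselves.

But where was her ring made? It was made in the cow, long before it met the analogue. Her experiment has no assembly step to disturb, and the unchanged gel band agrees with that.

So she proceeds as for any inhibitor. She incubates equal amounts of enzyme with a range of AMP-PNP concentrations, keeps free magnesium constant, and allows time for binding. She measures rates at a fixed ATP concentration, divides each by the untreated rate, and plots that fraction against inhibitor concentration. She then reports the concentration giving half inhibition, together with her assay conditions, and attributes the effect to occupied nucleotide sites.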